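A microscopist would naturally assume that a lamin protein at the nuclear rim has joined the meshwork there. However, its lipid anchor can hold it in place even when a mutation has badly weakened its assembly.

A yeast geneticist might likewise dismiss mitochondrial division because mothers lacking it still keep protein aggregates from their buds. In fact, their mitochondria fuse into nets that trap the aggregates. Both are fooled by a stand-in.

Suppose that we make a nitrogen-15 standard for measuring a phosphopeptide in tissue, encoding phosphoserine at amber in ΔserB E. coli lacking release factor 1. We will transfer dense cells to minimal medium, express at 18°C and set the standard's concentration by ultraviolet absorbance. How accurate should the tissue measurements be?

Absorbance, too, counts an outcome regardless of its origin, so a stand-in goes unseen.

| Outcome | Expected route | Stand-in |
|---|---|---|
| Rim signal | Assembly | Anchor |
| Retention | Division | Nets |
| Full-length protein | Phosphoserine insertion | Near-cognate tRNAs |

The standard will contain less phosphopeptide than assumed, so tissue values will come out too high.

Dense labelling in this host can leave up to 90% unphosphorylated despite good yields. Grow instead from a 1:100 dilution in complete labelled medium, induce at OD600 0.6–0.8 and express at 37°C. Even then, expect 10–20% unmodified protein. Measure the phosphorylated fraction by Phos-tag gel, confirm identity by mass spectrometry, and multiply the standard's concentration by that fraction.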